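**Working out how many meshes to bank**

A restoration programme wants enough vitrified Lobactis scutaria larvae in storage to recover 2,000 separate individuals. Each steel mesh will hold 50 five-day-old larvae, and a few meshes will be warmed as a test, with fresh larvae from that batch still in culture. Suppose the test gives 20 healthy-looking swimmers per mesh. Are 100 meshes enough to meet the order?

**Problem:** That arithmetic predicts 2,000 swimmers, which may represent fewer individuals. Mesh-vitrified larvae of this species swim normally at only about a third to a half of their usual volume.

**Likely cause:** Larvae crack, and several pieces keep swimming. Getting 20 from 50 does not exclude this, because deaths can mask it.

**What to do:**

1. Count normally shaped, directional swimmers 24 hours after warming.
2. Photograph them and untreated larvae of the same batch and age in a shallow well with a flat meniscus, including a stage micrometer.
3. Fit ellipses, calculate V = (4/3)πb²c from the semi-major axis b and semi-minor axis c, and compare histograms and medians.
4. Because the order specifies individuals, also vitrify some larvae singly, recovering each in its own well. Multiple swimmers in a well at 24 hours show splitting.

**Sizing the bank:** Do not multiply the mesh number by two or three, since the volume ratio is no measure of overcounting. Unless volumes match the controls, quote 100 meshes as about 2,000 swimmers, at 0.4 per larva loaded, and state their relative volume.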